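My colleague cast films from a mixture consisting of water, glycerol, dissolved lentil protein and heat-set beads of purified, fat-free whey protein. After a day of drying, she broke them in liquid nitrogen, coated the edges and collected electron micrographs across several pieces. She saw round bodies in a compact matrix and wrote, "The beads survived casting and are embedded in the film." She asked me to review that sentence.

Check the ingredients for a lipid that could separate during drying. When a film contains wax, fracture images can show globules yet miss enriched layers at the top and underside, because they mainly capture relief. That calls for lipid-stained sections and inspection of both faces.

Her mixture contains only protein, glycerol and water, so there is no wax to migrate or to stain. Her claim concerns the shape and embedding of beads, which relief shows well. The sentence can stand, accompanied by a representative micrograph and scale bar.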